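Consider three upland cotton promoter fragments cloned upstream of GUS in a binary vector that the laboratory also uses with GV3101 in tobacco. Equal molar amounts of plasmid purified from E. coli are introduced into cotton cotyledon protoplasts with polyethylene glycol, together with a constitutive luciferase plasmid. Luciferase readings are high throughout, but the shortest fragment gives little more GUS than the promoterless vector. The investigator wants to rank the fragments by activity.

Reporter readings reflect both DNA delivery and promoter strength. When Agrobacterium delivers the DNA to cotton cotyledons, GV3101 can leave weak fragments undetectable, while LBA4404 improves the signal at the price of more wound-responsive transcription. Here polyethylene glycol delivered purified plasmid, so no infecting strain was involved, and the luciferase confirms uptake. The ordinary analysis applies. Divide GUS by luciferase for each sample, subtract the promoterless ratio, and rank the means from independent protoplast preparations. The shortest fragment can be reported as having little activity in these cells.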